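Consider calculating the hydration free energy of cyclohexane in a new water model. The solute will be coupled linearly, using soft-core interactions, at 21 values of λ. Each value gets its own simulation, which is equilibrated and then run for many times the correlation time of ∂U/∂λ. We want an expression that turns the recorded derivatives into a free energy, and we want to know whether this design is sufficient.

A hasty estimate, made by sweeping λ in a few picoseconds and averaging the work, would count dissipation as free energy:

⟨W⟩ = ΔG + W_diss.

In such rapid hydration switches, enveloping distribution sampling with negative smoothness almost always gives lower direction-averaged dissipation than linear coupling. To see whether that matters here, follow how these data are generated.

At fixed λ, configurations have probability exp(−U/kT)/Z(λ), where Z is the partition function. Since G = −kT ln Z, differentiation gives

dG/dλ = ⟨∂U/∂λ⟩_λ.

Integrating from the decoupled to the coupled state gives

ΔG = ∫₀¹ ⟨∂U/∂λ⟩_λ dλ.

The term W_diss appears only when the solvent lags behind a moving λ. Each cyclohexane simulation holds λ still for many correlation times, so it supplies the equilibrium average and that term is absent. A different path could still alter statistical precision, but the enveloping potential has no evident edge in equilibrium hydration windows.

We therefore retain linear coupling, average the derivative in each of the 21 simulations, and integrate numerically.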